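Extracting marine algae is meant to reveal which forms of selenium they hold inside. Selenite from the medium, however, clings to their surfaces through saline washes. It enters the extract and is counted as intracellular.

Fluorescence overlap is likewise meant to identify proteins in caveolae, small pits in the cell membrane. A protein on an adjoining clathrin-coated pit can blur into a caveola and be scored as a resident. Both methods credit a structure with material that merely lies against it.

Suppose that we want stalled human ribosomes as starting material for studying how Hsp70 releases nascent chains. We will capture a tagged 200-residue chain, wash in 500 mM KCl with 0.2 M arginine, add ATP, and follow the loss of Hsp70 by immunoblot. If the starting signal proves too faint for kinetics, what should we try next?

The blot also merges a target with its surroundings. The chain corresponds to the algal interior or caveola, and the ribosome to the cell surface or adjoining pit. Scaling up could therefore yield excellent kinetics for release from the wrong partner.

Algae can be cleaned by better washing, but here washing probably creates binding sites. These conditions can strip off the 40S subunit, and the roughly 0.2 Hsp70 left per ribosome appears to hold exposed eL24, although the evidence covers only one nascent protein.

First measure small-subunit proteins against large-subunit proteins by mass spectrometry. Then compare several chain lengths and map crosslinks, confirming that the chain links to uL29 at the tunnel exit. If Hsp70 is constant and contacts only the ribosome, try gentler purification and locate the chaperone again before measuring rates.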